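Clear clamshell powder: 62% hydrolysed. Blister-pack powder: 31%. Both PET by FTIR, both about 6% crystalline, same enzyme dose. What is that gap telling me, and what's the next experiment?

The gap most likely means these are different materials, since FTIR and starting crystallinity can miss copolymers, coatings and processing history. I'd sieve both to the same size and run a time course with enzyme-free controls, then examine the solids.

1. The blister may be glycol-modified PET or a laminate with indigestible layers. Proton NMR in deuterated chloroform with trifluoroacetic acid reveals comonomers, and FTIR of the residue shows enriched coatings. If so, correct for PET content or change feedstock.
2. It may crystallise during digestion. An early plateau with rising crystallinity in the control indicates this, so try 5 to 10 °C cooler.
3. It may just be coarser, in which case sieving closes the gap.
4. Warm grinding may have created rigid amorphous PET, which resists enzymes without adding crystallinity. Look for a smaller glass transition step in first-heat DSC than the unground pack gives. If so, grind fresh material cold.

Also check conversion by mass loss, because copolymer products can escape a standard HPLC tally.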